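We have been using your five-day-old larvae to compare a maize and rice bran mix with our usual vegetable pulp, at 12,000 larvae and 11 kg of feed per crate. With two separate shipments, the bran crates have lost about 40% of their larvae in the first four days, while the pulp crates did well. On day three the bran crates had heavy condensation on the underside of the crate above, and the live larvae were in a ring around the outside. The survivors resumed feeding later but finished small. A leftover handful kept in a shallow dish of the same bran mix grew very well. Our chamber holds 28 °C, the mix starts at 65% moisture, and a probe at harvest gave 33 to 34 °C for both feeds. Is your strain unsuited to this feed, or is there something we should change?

The bran crates are most likely overheating in the first few days. Good growth in the shallow dish shows that the strain can use this feed. Maize and rice bran are rich in starch and oil, and at 65% moisture a crate probably holds much more dry matter than one of pulp. Microbial activity can drive the centre past 45 °C, which would explain the condensation, the ring of larvae at the cooler edge and the stunted survivors. By harvest the peak has passed, so your 33 to 34 °C reading would miss it.

To confirm this, log the centre and edge of a crate in the middle of the stack for the first five days, or probe twice daily, with a pulp crate for comparison. Aim to stay below about 38 °C. If the centre passes 40 °C, unstack the crate and spread the feed out straight away.

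For the next run, start the 12,000 larvae on 3 to 4 kg and add the rest in two portions, around days three and six, once the previous feed is mostly eaten and the bed is below about 36 °C. Keep the early layer 3 to 4 cm deep, leave 5 to 10 cm of open space between crates and blow air across them. Wet the mix just before use so it doesn't arrive already warm.

If you need to feed only once, divide the feed and larvae between two crates, or replace part of the mix with pulp, and lower the chamber to about 25 °C for the first four days. Try two or three crates of each option before committing a whole shipment.

Should the centre stay cool and larvae still die, the next suspect is poor aeration, since fine bran and maize can pack tightly. Look for a sour, pasty bottom layer, and mix in about 10% rice hulls or coarse wheat bran. Repeat the comparison with pulp once losses are controlled, because the present results understate what the bran mix can do.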